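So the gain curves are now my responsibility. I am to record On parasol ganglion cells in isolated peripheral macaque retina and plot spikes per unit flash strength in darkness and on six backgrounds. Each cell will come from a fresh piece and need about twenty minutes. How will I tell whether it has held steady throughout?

Ordinarily I would revisit darkness, but that mixes drift with light history. These cells have slightly submaximal gain in darkness, and backgrounds shrink the shortfall. I'll revisit 0.05 photoisomerizations per rod per second, a workable reference, though not demonstrably a better one.

My plot also needs darkness. With two fixed flash strengths, I'll measure it at the outset, after twenty unlit minutes, and after the backgrounds. If only the last value shifts beyond trial scatter while the reference holds, I'll first try gathering all dark responses before any background.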